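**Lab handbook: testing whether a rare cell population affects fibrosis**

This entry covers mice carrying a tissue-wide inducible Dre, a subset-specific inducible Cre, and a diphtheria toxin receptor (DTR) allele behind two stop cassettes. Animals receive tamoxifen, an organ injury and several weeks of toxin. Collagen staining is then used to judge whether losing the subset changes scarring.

A quick comparison against Dre-negative mice can understate the benefit, because they escape possible lineage-wide toxin damage.

1. If limited to one control, breed Dre-plus-DTR littermates without Cre. Dre leaves their entire lineage behind one potentially leaky stop, as in the experimental mice.
2. Match tamoxifen, toxin and injury, because withholding either drug conceals the damage.
3. Pilot uninjured, tamoxifen-treated controls with and without toxin, measuring cell death and collagen, because evidence for leak remains limited.
4. Report that Cre driver effects are unmatched, since this control lacks that allele.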